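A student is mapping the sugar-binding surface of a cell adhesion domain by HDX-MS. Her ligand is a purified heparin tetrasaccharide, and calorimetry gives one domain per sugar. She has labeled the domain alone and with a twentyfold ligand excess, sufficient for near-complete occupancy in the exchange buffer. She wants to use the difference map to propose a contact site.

**When can excess heparin spoil such a map?**

Long chains carrying several proteins can cause blanket protection and peptide loss, even at 1:1. For those, titrate from five proteins per chain and label for 30 seconds or less. Evidence is mixed, so confirm that ratio with a deuterated pilot.

**Does that concern apply here?**

No. Her tetrasaccharide binds just one domain, so limiting it would only lower occupancy and weaken the signal.

**How should she proceed?**

She should keep the saturated data, check coverage and reproducibility, and map the protected peptides normally.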